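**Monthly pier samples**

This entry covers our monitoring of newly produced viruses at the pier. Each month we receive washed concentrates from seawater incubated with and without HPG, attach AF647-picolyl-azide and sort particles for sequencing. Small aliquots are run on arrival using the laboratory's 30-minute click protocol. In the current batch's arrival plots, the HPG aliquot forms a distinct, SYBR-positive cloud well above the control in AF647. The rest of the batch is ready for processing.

1. Keep the 30-minute reaction for this batch, because the arrival plots show that it already resolves the labeled viruses. Virions often hide in cytometer noise, which is why untested or poorly resolved samples start with six hours under argon and 0.1 µM dye. These particles need no extra separation.
2. Make fresh cocktail exactly as for the arrival aliquots, and treat the no-HPG concentrate alongside the sample. The plots only vouch for those conditions, and ascorbate deteriorates in solution.
3. Rinse on 100 kDa filters and add SYBR Gold. Rinsing removes unbound dye, while the counterstain marks particles containing nucleic acid.
4. Store at 4 °C and sort within 12 hours to limit deterioration.
5. Draw the gate on AF647 versus side scatter using the control, since it shows how far background and chlorophyll extend into that channel.
6. Verify both stains by microscopy to guard against collecting debris.
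7. Open the capsids by freezing in liquid nitrogen and treating with alkali, then perform multiple displacement amplification, because sorted virions supply very little DNA.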